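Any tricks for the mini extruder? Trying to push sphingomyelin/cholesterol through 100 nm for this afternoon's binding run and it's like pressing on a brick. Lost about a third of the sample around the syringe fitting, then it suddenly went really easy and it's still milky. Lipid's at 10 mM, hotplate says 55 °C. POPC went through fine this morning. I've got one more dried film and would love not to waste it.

The membrane almost certainly tore, which is why it went easy and stayed milky. Most likely the lipid was too cold, since the block and syringes run cooler than the hotplate reads, and sphingomyelin/cholesterol is much stiffer than POPC. Your milky sample should still be usable, so try it before touching the last film.

Rebuild with a new membrane and filter supports, check the O-rings, and get the block itself to 60 to 65 °C. Pass hot buffer through to check for leaks, and snug the fittings once warm. If buffer alone leaks, fix the seal first. If it's hard to push, look for a blocked needle or a stray membrane spacer.

Dilute to 2 to 5 mM with hot buffer and do five freeze-thaw cycles, thawing at 65 °C, to break up the large particles that clog pores. Let the loaded syringe warm in the block for ten minutes, then make 21 slow passes. Resistance should ease gradually as the sample turns translucent. If it still fights you, stop and go through 400 or 200 nm first, or bath sonicate warm for a few minutes.

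If you need the last film, hydrate it at 65 °C for 30 to 60 minutes with vortexing. Collect from the opposite syringe, and save a little for a phosphate assay, since lipid losses will skew your binding constant.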